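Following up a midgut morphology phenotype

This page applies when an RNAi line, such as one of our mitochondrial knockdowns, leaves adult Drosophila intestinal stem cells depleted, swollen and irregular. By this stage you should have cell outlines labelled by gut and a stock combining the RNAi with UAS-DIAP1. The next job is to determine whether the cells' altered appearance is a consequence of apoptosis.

1. Dissect control, DIAP1-only, RNAi-only and combined flies at one age, because DIAP1 can enlarge stem cells in its own right.
2. Judge the combined flies' cell areas against DIAP1-only flies. Using ordinary controls would credit DIAP1's effect to the RNAi. Equal enlargement leaves the answer unknown.
3. Plot form factor (4π × area/perimeter²) by area, because convolution tends to rise with size in every genotype.
4. If it does, compare gut medians from similarly sized cells, so that a shift in size cannot pass for a lasting defect or a rescue.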